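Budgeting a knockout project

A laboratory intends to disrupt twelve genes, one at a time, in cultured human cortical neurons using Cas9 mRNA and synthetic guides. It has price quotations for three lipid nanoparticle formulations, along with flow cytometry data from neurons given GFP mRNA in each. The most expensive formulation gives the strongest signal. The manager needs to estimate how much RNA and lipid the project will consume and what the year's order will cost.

Most people would start by dividing price by fluorescence, reasoning that brighter particles can be used more sparingly. That calculation may budget for the wrong product. A formulation several times brighter can produce under half the editing of a rival, because expressing one short transcript differs from supplying a long transcript and a guide together. Allowing for saturation does not help, since saturation narrows a lead without reversing it. How often reversals occur is unknown, and no conversion factor is available.

Budget first for small amounts of all three. Load each with Cas9 mRNA and one shared, chemically modified guide at equal masses. Treat triplicate wells with 125 ng total RNA per 20,000 cells in 100 µL, and also with a lower dose. Measure viability and sequence the target after about two weeks.

For each formulation, find the lowest tested, well-tolerated dose that gives enough editing. Multiply its cost per well by the number of wells planned. Confirm the preferred option with fresh particles and a new differentiation before committing the year's funds.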